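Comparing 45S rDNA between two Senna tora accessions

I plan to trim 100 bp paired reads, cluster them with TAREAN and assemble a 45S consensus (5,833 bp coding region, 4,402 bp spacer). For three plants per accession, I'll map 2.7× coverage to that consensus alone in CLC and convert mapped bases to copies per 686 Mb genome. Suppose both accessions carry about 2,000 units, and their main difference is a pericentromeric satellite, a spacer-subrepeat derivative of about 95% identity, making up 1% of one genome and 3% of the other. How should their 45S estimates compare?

With about 2,000 units each, the two accessions might be expected to give matching estimates. Each has roughly 20.5 Mb of true 45S sequence, or 3% of the genome, and 2.7× coverage samples that amply.

The difficulty is that the reference includes the spacer. A 100 bp satellite read at 95% identity has only about five mismatches, so it will pass ordinary CLC settings and, with no competing reference, map to the spacer subrepeats. That would matter little if the satellite were rare or equally abundant, but it contributes about 6.9 Mb in one accession and 20.6 Mb in the other. Divided by the 10,235 bp unit, those amounts add up to roughly 670 and 2,000 false copies.

The estimates should therefore come out near 2,700 and 4,000, a spurious 1.5-fold difference that replicate plants will reproduce. The excess will show as a coverage peak over the subrepeats. Calculate copy number from depth across the 5,833 bp coding region alone, and both accessions should return to about 2,000.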